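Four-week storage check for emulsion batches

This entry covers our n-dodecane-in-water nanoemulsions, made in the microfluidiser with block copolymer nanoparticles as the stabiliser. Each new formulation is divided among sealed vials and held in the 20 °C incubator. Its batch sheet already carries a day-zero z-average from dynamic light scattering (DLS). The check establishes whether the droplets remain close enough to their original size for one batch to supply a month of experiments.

1. Book analytical centrifugation for day zero and every week afterwards. It separates droplets before detection and can expose coarsening that leaves the z-average flat.

2. Load replicates at 1% v/v into 2 mm cells and step from 500 to 4000 rpm. Replicates show how much change is merely scatter.

3. Calculate diameters as d = √[18ηv/(Δρa)], from aqueous viscosity η, creaming velocity v, density difference Δρ and centrifugal acceleration a. Taking the droplet density as 0.75 g/cm³ neglects the particle shell, but suffices for relative changes.

4. Superimpose the volume-weighted cumulative curves, recording the mean, standard deviation and any coarse tail or second population. Base your decision on this step, because width may reveal ageing more clearly than the mean.

5. Seek corroboration from rising DLS polydispersity and large droplets under the microscope. Age a squalane control too, since it should barely change if ripening is responsible.

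6. Never pass a batch on z-averages alone. Enter "extent of coarsening undetermined" instead. Hidden growth is documented for only a few related systems, so each formulation needs its own check.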